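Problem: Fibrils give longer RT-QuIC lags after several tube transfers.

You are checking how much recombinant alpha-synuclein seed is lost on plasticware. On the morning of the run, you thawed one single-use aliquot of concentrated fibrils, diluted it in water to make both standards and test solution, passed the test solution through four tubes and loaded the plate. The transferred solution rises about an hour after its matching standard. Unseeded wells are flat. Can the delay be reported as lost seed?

Yes, read the loss from the standard curve in the normal way.

A gap like this can mislead when standards have been frozen after dilution in water. Even one round of liquid nitrogen and thawing can make them seed sooner, particularly the weakest, so an unfrozen sample appears depleted. Here only the concentrate was frozen. Standards and test solution came from the same aliquot that morning and share a diluent, so the comparison is fair.

1. With well identities hidden, score each lag as the last reading before fluorescence leaves baseline.
2. Fit lag = a − b × log10(concentration) over the straight part of the standard series.
3. Check that the test lag lies in that range, then calculate concentration = 10^((a − lag)/b).
4. Divide by the starting concentration to obtain recovery.

If your b is 3 hours per tenfold dilution, for example, a one-hour delay means that roughly half the seeding activity remains. Report recovery with the spread among replicate wells. No handling correction is needed.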